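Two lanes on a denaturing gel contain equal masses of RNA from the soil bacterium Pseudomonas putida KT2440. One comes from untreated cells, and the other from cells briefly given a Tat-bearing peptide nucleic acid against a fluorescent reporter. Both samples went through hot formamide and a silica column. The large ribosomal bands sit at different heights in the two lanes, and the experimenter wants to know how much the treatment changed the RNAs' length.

A band's position reflects both the RNA in the cell and whatever preparation does to it. Write the displacement from untreated RNA, extracted the same way, as

D(method) = B + A(treatment, method).

Here B is biological change, and A is distortion arising from that treatment and extraction together. Converting D into length assumes that A is zero.

Untreated cells cannot test this assumption. Neither can free Tat or another carrier's conjugate, because each changes the treatment. Cleanup is no guarantee either, since the shift associated with Tat-PNA and hot formamide survives columns.

We must therefore hold B fixed and vary lysis. Divide one conjugate-treated culture between formamide and gentle lysozyme digestion (0.5 mg/mL in TE, pH 8.0, for 5 minutes at room temperature, then 3.5 volumes of RLT). Purify both on miRNeasy columns at 60% ethanol. Subtraction cancels B:

D(formamide) − D(lysozyme) = A(formamide) − A(lysozyme).

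If D(lysozyme) is zero and scrambled conjugate reproduces the formamide shift, no length change should be inferred. The artifact is known from Salmonella and its mechanism is untested, so repeat this check for each organism and intact conjugate.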